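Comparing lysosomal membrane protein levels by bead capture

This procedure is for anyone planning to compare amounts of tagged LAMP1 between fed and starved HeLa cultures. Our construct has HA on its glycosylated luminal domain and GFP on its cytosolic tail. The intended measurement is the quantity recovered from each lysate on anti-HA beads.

1. Validate recovery first. On denaturing blots from HEK293-derived cells, Roche anti-HA overlooks the main, mature form of an M3 muscarinic receptor variant bearing extracellular HA and CLIP. Should LAMP1 capture suffer similarly, which is uncertain, the beads would leave mature protein behind.
2. Capture identical aliquots with anti-HA and anti-GFP, including non-expressing cells to identify background.
3. Blot inputs, eluates and unbound fractions with anti-GFP, so that detection doesn't depend on HA.
4. Keep HA beads if the recovered bands and proportions match. If they under-recover a form, capture through GFP.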